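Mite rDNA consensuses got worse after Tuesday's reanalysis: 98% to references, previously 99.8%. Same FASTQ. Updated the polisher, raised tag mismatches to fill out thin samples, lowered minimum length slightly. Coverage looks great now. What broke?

Most likely the looser tag matching is putting reads into the wrong samples, which would also explain the improved coverage. Noisy tags get mistaken for one another even when well separated, and consensus calling may not outvote the foreign reads. Restore the old mismatch limit and require matching tags at both ends. Thin samples are better topped up by resequencing. Treat 30 clean reads as a minimum and aim for 100 or more.

To confirm, rerun a few affected samples with only that setting reverted. Extra reads in blanks or unused tag combinations, and mixed bases where your species differ, also point to misassignment.

If that doesn't fix it, compare the draft and polished consensuses. A better draft implicates the polisher, so check that its model matches your chemistry and basecaller, or roll it back. The length cutoff is least likely, unless it admitted a short off-target product. Meanwhile, use the original consensuses.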